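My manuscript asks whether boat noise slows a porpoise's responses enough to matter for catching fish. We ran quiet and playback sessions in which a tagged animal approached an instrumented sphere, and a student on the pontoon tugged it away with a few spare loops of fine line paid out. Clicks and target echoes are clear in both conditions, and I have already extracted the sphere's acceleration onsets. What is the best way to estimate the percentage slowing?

Replace those onsets before comparing conditions. They mark spare line coming taut and the sphere pivoting, both nearly invisible to sonar. An extra 100 ms or so could double your baseline and halve the percentage slowing, while unequal slack between sessions could create a false effect.

Make an echogram for every tug by placing successive clicks' echo envelopes side by side. Pick the vertex where the sphere stops getting nearer and starts getting farther, accepting only sharp turns. This is time zero, and hand picking can be good to about 10 ms.

For each condition, bin the proportion of positive inter-click interval changes at 50 ms, out to 500 ms on both sides. Obtain chance levels by borrowing another trial's delay from buzz start to vertex, in 1,000 random pairings. Latency is the earliest bin after zero above chance. Calculate 100 × (noise latency − quiet latency) / quiet latency, remembering that shifts smaller than a bin are unresolved.

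Finally, confirm that tugs were equally strong across conditions, using gravity-corrected RMS acceleration for the half second following each onset.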